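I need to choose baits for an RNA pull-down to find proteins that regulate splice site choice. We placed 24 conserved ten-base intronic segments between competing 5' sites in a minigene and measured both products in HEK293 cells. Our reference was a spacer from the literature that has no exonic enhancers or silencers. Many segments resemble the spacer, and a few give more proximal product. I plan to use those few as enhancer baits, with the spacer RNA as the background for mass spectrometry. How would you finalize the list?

Hold the RNA order until you know what the spacer does, because both your bait list and your background depend on it. A sequence free of exonic motifs can still contain an intronic element, and between competing sites these usually suppress the proximal one. If your spacer does, the apparent enhancers may be inert, while the segments you are discarding may be suppressors. The spacer could also bind the proteins you want, so you would subtract them as background.

1. Design six to nine unrelated ten-base controls. Search them and the spacer, including cloning junctions, for exonic enhancers, exonic silencers and conserved intronic elements. Use every member of each motif family.
2. If you have no intronic catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of that length (chi-squared, Bonferroni-corrected p < 0.001).
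3. Transfect the controls, spacer and segments in triplicate. This is the decisive step, since a sequence can pass the search and still alter splicing.
4. Express each result as distal / (distal + proximal) and compare the controls. Reclassify any with both a motif and the predicted shift, and disclose that decision. Leave unexplained outliers on the plot.
5. Rescore all 24 segments against the average of the retained controls by t test at p < 0.01, weighing each effect against the variation among control sequences.
6. Test again against the most suppressive retained control, and give priority to baits that pass both comparisons.

For background RNAs, take two or three motif-free controls from the middle of the panel. Until then, list the spacer-like segments as unresolved. Any protein you recover will still need a functional test in the native gene, where the segment may act differently.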